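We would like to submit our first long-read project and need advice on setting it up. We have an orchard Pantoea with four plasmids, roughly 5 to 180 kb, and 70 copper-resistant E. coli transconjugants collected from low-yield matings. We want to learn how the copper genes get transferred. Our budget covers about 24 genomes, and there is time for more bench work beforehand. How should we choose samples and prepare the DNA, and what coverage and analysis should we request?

I would sequence the donor, each plasmid-free recipient and about 20 transconjugants chosen after screening. Low yields could reflect inefficient conjugation, mobilisation by a helper, plasmid fusion or transposition onto a conjugative plasmid, and a random sample could miss the rarer routes.

If all 70 came from one recipient strain, repeat the mating with it and one or two other lineages in parallel (say DH5α, HB101 and a non-K-12 strain), using about four independent donor cultures. When transfer is rare, the recipient can determine which products you recover. This may not hold for your Pantoea, so check by typing 20 to 30 colonies per recipient before allocating genomes.

Sequence the parents first. Use the closed donor genome to locate the copper genes and design PCRs for them, each plasmid and each parent's chromosome. Purify and freeze the transconjugants, run those PCRs, and size the plasmids by S1-PFGE if available. Move representative plasmids into one plasmid-free host and test onward transfer to a differently marked recipient, since a large rise in frequency suggests the genes now sit on a conjugative plasmid. Then choose at least two or three per pattern across recipients, plus the oddities, favouring separate matings because colonies from one filter may be siblings. Resistant isolates lacking the donor's copper genes may simply be mutants.

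Grow cultures with copper selection and minimal passaging. Extract total genomic DNA with a gentle high molecular weight method, since minipreps recover large plasmids poorly. Aim for 1 to 2 µg by Qubit, mostly above 30 kb, with A260/280 near 1.8 and A260/230 of 2.0 to 2.2. Harvest the Pantoea young and wash the pellet if it is mucoid.

Request Nanopore sequencing at 60 to 100-fold coverage, with a read N50 around 15 kb or better. Specify rapid barcoding without size selection, because ligation libraries can miss your 5 kb circular plasmid. Add Illumina reads for the donor to polish the reference and check for small plasmids. PacBio HiFi also works, but needs that same check.

Ask for raw reads, assembly graphs, circularised assemblies from Hybracter or Autocycler, Bakta annotation, MOB-suite typing and insertion sequence calls. Most importantly, have every copper-carrying molecule aligned against the donor, looking for new junctions and target site duplications. Confirm those with spanning reads and PCR, remembering that fusions can resolve after transfer and leave separate plasmids.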